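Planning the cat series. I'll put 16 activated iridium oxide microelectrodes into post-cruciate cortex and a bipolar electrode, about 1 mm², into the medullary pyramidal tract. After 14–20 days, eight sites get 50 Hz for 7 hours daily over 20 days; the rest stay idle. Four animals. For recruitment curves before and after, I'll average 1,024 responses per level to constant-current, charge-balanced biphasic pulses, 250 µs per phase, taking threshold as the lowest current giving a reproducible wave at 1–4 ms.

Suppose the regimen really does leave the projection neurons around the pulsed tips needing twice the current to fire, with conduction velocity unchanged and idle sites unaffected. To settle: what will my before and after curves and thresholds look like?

Averaging 1,024 sweeps cuts random noise about 32-fold but preserves anything time-locked, including stimulus pickup. Could I end up measuring the threshold of an artifact? The pulse ends at about 0.5 ms, and the bipolar recording electrode is centimetres away, where much of the pickup is common to both contacts. To mimic a response, it would have to persist beyond 1 ms and form a distinct delayed wave. With normal amplifier recovery, it will be an early spike and decaying tail, whereas fast pyramidal fibres need roughly a millisecond to deliver their volley. The 1–4 ms window separates the two adequately.

Before treatment, each curve should sit at the noise floor until threshold, then rise as more neurons are recruited. Afterwards, the eight pulsed sites in each cat will have about twice their original thresholds, so a site starting at 8 µA would need about 16 µA. Their curves will move right, with a given amplitude requiring twice the current. That is a stretched, shallower curve on a linear current axis, or a parallel shift of 0.3 on a log10 axis. The shift may narrow at currents high enough to reach neurons beyond the affected tissue.

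Latencies at matched response amplitudes will be unchanged, and idle sites will retrace their original curves within session variability. Summarized per cat, after/before threshold ratios should be near 2 for pulsed sites and near 1 for idle sites.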